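# MR1/6-FP tetramer activates an MR1T clone at high doses with dendritic cells

When you measure MR1-restricted T (MR1T) cell activation, MR1 tetramer loaded with 6-formylpterin (6-FP) is the usual negative control for tetramer loaded with the agonist 5-OP-RU. Because 6-FP is a non-stimulatory ligand, you would expect background responses at every dose. However, MR1/6-FP tetramer that is silent when plate-bound elicits IFN-γ when given to dendritic cells at high concentrations. The evidence is a qualitative observation in a single clone.

The cause isn't known. The two formats differ in soluble material as well as in the presence of dendritic cells, and their doses can't be compared directly because coating efficiency is unknown.

The effect holds for a TRAV1-2+ clone with human monocyte-derived dendritic cells in overnight IFN-γ ELISPOT. With that clone, the tetramer remains a good negative control when plate-bound, or at lower doses with dendritic cells. Whether the effect extends to other clones, primary MAIT cells, other presenting cells, other tetramer lots or MR1/6-FP monomer isn't established, so check those setups too.

There is no established cutoff dose, so validate the control with your presenting cells and T cells together. Run MR1/6-FP at your highest intended dose and a few dilutions, covering each dose you plan to use. Include reagent-free wells and matched MR1/5-OP-RU wells.

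Fit the dilution range to your presenting cells. MR1/5-OP-RU tetramer gives a half-maximal response at about 0.2 to 1 pM with dendritic cells, whereas THP-1, B-lymphoblastoid and BEAS-2B cells need roughly 200 pM.

If the control rises, compare it with plate-bound tetramer and with soluble tetramer in wells lacking presenting cells. Also test another lot, and compare anti-MR1 antibody 26.5 with an isotype control. This antibody raises the dose of MR1/5-OP-RU tetramer needed for a half-maximal response about 30-fold with dendritic cells, though whether it blocks the 6-FP response isn't established. Soluble MR1 passes 5-OP-RU to the presenting cell's own MR1, and the antibody binds both molecules, so blocking won't tell you which one the T cells see.

Let the titration decide your working dose. If MR1/6-FP stays at background with your presenting cells, use it over that range. If it rises, the first thing to try, though it isn't a proven remedy, is a lower matched dose at which MR1/5-OP-RU still stimulates and MR1/6-FP stays at background.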